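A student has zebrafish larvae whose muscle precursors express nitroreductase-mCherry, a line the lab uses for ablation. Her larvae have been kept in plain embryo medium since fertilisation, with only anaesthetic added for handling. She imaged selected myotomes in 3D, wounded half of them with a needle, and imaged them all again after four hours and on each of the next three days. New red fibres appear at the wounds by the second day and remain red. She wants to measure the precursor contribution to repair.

Red fibres arise when mCherry reaches a fibre's cytoplasm. Ordinarily, a labelled precursor fuses with a fibre, or helps to form a new one, and its fluorescent contents spread through the shared cell. This happens during both growth and repair. The red fibres at a wound are thus the sum of those labelled earlier, those added by ongoing growth, and those added in response to injury.

A fourth term appears when metronidazole has been used to kill the precursors. Dying cells are thought to release abundant mCherry, which enters injured fibres and colours them within hours before fading. Such fibres have to be excluded from lineage counts. This term requires both ablation and wounding.

These larvae have lived in plain medium and have received no metronidazole. Nitroreductase does not ablate cells without its prodrug, so there has been no mass release of mCherry. The fourth term drops out, and the student can use the ordinary count.

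1. Match each myotome across the image series, using stacks taken at the same settings.
2. Count its red fibres before wounding and call this number B. These represent earlier fusion.
3. Count its red fibres on day two and call this number R. Follow each through the stack so that it is counted only once.
4. Calculate the newly labelled fibres as N = R − B. If the needle destroyed any previously red fibres, remove those from B first.
5. Repeat for unwounded myotomes at comparable positions to obtain G, the gain from normal growth.
6. Calculate N − G for each larva, average across larvae, and repeat for day three, since larger wounds heal more slowly.

The difference estimates how many fibres gained a labelled precursor contribution because of the injury. She can report it as precursor-derived repair, with no correction for released mCherry.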